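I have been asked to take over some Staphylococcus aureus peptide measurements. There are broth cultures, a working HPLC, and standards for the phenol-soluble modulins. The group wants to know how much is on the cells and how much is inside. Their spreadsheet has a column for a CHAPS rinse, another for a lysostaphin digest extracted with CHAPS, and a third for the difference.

Each of these numbers comes from whatever stays dissolved after a spin. For the rinse, that means peptide lifted off whole cells. For the digest, it means peptide that remained in solution amid all the spilled cell contents. Modulins are amphipathic, so I can imagine them clinging to proteins or lipids and going down with the debris.

That mechanism is only a guess, but digestion does tend to lower recovery below that of the rinse. The third column could therefore go negative, and even a positive value would not be an intracellular amount. I will delete it and make sure nobody labels the digest as a total.

What I can deliver is extractable surface peptide. I will vortex intact cells in 2% CHAPS for 10 minutes, centrifuge, and quantify the supernatant, assaying the medium separately.

The evidence is slim, so I also want to see how our strain behaves. I will split a pellet into intact and digested portions, each with and without a known spike added before spinning. Recovery is (spiked result − unspiked result) / amount added.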